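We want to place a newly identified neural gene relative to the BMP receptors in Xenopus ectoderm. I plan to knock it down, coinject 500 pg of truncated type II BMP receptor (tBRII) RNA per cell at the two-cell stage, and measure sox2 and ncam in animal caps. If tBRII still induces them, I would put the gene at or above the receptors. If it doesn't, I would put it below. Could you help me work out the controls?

Your most important control is a measurement of what tBRII inhibits. It suppresses Activin/Nodal signaling along with BMP signaling, and your dose should remove the bulk of phospho-Smad2 while only roughly halving phospho-Smad1/5/8. You could therefore assign a gene to the BMP pathway when it belongs with Smad2.

Begin by blotting both phospho-Smads in stage 15 caps injected with tBRII or tracer alone. Labs don't all agree on these effects, so rely on your own samples. Add 50 pg of Smad2 RNA across all groups if its phosphorylated band is too dim to quantify.

If phospho-Smad2 is preserved while phospho-Smad1/5/8 falls, proceed at that dose. If it drops too, run a descending RNA series and look for a dose below the onset of Smad2 suppression that still inhibits BMP signaling.

If there is none, substitute 20 µM dorsomorphin, with separate groups for 100 µM SB431542, both drugs and vehicle. Verify that dorsomorphin mainly lowers phospho-Smad1/5/8 and SB431542 mainly lowers phospho-Smad2. Dorsomorphin reaches Smad2 at 30 µM and kills cells at 40 µM. SB431542 has no effect on phospho-Smad1/5/8 at 50 µM, a small one at 100 µM and a large one at 200 µM.

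Then apply the validated treatment with and without your knockdown. It must induce your markers in control caps for their absence to mean anything.

Is lowering the dose certain to make tBRII selective? No. That hasn't been demonstrated, and the two effects may be inseparable at any dose. The drugs also need verification because their windows are tight.

Order the gene relative to the BMP receptors only with a treatment that spares phospho-Smad2. Otherwise, report whether it is required for neural induction under dual inhibition, and leave its position open.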